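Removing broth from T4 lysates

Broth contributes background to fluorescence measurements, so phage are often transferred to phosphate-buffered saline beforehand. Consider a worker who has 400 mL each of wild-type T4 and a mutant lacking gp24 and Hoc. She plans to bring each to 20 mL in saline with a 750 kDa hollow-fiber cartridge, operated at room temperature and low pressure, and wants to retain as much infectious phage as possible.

Mild settings do not ensure equal yields. Under these conditions, T4 missing both the vertex protein gp24 and the surface protein Hoc loses more infectivity than other tested variants. A rising titer can conceal the loss, so the procedure is judged by totals:

Recovery = (product titer × product volume)/(feed titer × feed volume).

Before processing the bulk, set up four small samples per strain, matched for time and temperature.

1. Keep one as lysate to reveal spontaneous decline.
2. Dilute one at least 100-fold in the saline to reveal any buffer effect.
3. Process one by hollow fiber at the intended pressure, flow and number of passes.
4. Centrifuge one, filter it at 0.22 µm and apply it to a Sepharose 4B size-exclusion column.

Titer feeds and products by replicate plaque assays that day, along with the filtrate and a cartridge rinse. The column produces infectious, diluted stocks of the mutant, without any established gain in yield. Retain the cartridge if mutant recovery is repeatedly good, and otherwise adopt the column if its measured recovery is higher.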